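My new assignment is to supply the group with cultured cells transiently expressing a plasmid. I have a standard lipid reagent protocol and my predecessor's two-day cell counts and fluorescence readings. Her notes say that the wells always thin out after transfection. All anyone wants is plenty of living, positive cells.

That thinning could be apoptosis caused by lipofection, and simply using mild medium leaves the caspases free to act. Since nobody here is studying caspase-dependent biology, I will inhibit them. I will bring the complete medium to 100 µM Q-VD-OPh, wait 20 minutes, add the complexes, and keep the drug present for 48 hours. This can preserve more cells and make a greater share positive. It is unproven in our line, so I will count live expressing cells against a solvent control, harvesting the supernatant along with the monolayer.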